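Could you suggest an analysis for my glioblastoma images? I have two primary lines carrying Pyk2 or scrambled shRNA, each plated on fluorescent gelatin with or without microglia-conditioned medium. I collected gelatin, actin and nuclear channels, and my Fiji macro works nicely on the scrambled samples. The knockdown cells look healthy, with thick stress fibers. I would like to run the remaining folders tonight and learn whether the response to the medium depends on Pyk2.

Those thick stress fibers catch my eye, especially as your macro has only seen controls. Cells lacking Pyk2 can pull gelatin into folds and expose glass, which your macro would call degradation. If the medium changes that tearing, your interaction will be distorted too.

Before running anything, examine unprocessed gelatin and actin from all four conditions in both lines. With filenames coded, outline crisp gaps bordered by bright wrinkles, along with the folds. Keep dark dots without bright borders as likely digestion. Leave the outlined regions out of background correction and measurement.

Then choose a single cutoff separating intact from clearly digested gelatin. For each coverslip, calculate degraded area per nucleus within the scorable regions, plus the percentage of cells with actin puncta over dark spots.

Tabulate torn area and the share of cells dropped. Since those cells may be the strongest responders, estimate the interaction with and without exclusions across independent experiments.

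Appearance is not proof, so repeat doubtful conditions with GM6001 and expect only mechanical gaps to persist largely unchanged. Report any unresolved condition as unquantifiable.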